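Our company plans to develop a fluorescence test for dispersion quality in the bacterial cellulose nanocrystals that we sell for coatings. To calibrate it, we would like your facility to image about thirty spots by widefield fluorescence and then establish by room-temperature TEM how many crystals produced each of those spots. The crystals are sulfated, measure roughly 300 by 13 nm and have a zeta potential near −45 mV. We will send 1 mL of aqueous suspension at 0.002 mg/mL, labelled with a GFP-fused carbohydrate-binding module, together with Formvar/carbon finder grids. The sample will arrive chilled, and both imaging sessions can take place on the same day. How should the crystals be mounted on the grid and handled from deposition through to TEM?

Can I simply dry a drop onto the grid? At 1.6 g/cm³, a crystal of 300 × 13 × 13 nm weighs about 8 × 10⁻¹⁷ g. A 5 µL drop contains 10⁻⁸ g, hence 1.25 × 10⁸ crystals. Spread over 7 × 10⁶ µm², that is 18 per µm², far too crowded for separate fluorescent spots. Drying could also create aggregates.

Would brief adsorption work? Ordinary glow discharge leaves a negative surface that should repel these crystals, so I would add polylysine. Assuming diffusion at 5 µm²/s, one minute collects crystals from a depth of about √(5 × 60) = 17 µm. The stock holds 1.25 × 10⁸ crystals per 5 × 10⁹ µm³, or 0.025 per µm³, giving 17 × 0.025 ≈ 0.4 per µm². Tenfold dilution should separate them, although uncertain sticking makes that only a starting point.

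Will they still fluoresce? Carbon quenches fluorophores over distances comparable to a crystal's 13 nm thickness, which could hide single crystals while sparing clumps. The Formvar face provides a spacer, assumed to be 30 nm or more, though a much thinner film would protect less. Drying can dim GFP and acidic uranyl stain would extinguish it, so fluorescence must be recorded wet and before staining.

What, then, is my plan? I would coat the Formvar face with polylysine, rinse, adsorb tenfold-diluted sample for one minute and wash with dilute HEPES at pH 7.5. I would image it in that buffer, crystals facing the coverslip in a chamber with spacers, recording finder coordinates. Then I would float the grid free, rinse with water, stain with uranyl acetate, dry it and count crystals at those positions by TEM.

I am reasonably confident that this will give countable, matchable spots. My precaution is to take one pilot grid through everything first, checking spacing, single-crystal visibility and whether crystals move during staining.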